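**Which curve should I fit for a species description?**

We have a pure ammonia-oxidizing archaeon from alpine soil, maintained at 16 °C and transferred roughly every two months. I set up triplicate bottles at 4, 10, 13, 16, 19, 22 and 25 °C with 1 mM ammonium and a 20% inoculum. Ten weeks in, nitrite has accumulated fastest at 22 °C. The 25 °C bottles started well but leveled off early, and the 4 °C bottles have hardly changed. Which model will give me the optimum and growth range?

**Best answer**

Hold off on fitting until you know those rates are stable. A first batch can put both the optimum and the upper limit several degrees too high. Accumulating heat damage is one possible reason, though it is untested. The evidence for the effect is narrow, so check your own strain:

1. Continue 19, 22 and 25 °C alongside your 16 °C control for at least three passages. A second-passage rate may still be on its way down.
2. Always transfer 20% at one nitrite concentration, say 600 µM, and measure the carryover.
3. Regress ln(nitrite) on time over each bottle's exponential stretch, and note where nitrite ends up.
4. Plot both results by passage. Exclude temperatures where either keeps losing ground to the control, and extend doubtful series.

Publish the fastest remaining temperature as the optimum, and list short-lived activity separately. Your early plateau at 25 °C already suggests inhibition if ammonium remains.

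Also, give the cold bottles about a year. Compare small nitrite gains with uninoculated medium, check evaporation, and count cells before claiming growth at 4 °C.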